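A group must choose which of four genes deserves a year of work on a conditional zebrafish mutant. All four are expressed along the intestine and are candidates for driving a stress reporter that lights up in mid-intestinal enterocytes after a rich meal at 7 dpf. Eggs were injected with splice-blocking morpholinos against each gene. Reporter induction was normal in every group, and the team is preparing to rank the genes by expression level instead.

The week between injection and feeding is the telling detail. Injected oligo has largely worn off by then, so normal induction cannot eliminate any candidate.

A useful ranking requires oligo to be active during the meal. Larvae swallow their water, and specialized mid-intestinal enterocytes pinocytose what arrives. Enough unmodified morpholino escapes endosomal trapping to act. The water can therefore deliver it: immerse larvae in 20 µM from 6 dpf, feed after 24 hours, and continue exposure throughout, alongside control-oligo siblings. Stable proteins need about 48 hours.

Now let those cells supply a fraction f of a sample's normal transcript and lose a fraction k of theirs. The measured level relative to controls is

R = (1 − f) + f(1 − k) = 1 − fk.

When f is small, even good knockdown vanishes. Bring f near one by using fluorescein-tagged oligos and sorting positive cells from 50–100 intestines for quantitative RT-PCR.

Favour genes for which two independent oligos reduce induction within that segment. Knockdown is partial and the method sparsely tested, so measure k and leave negative candidates unresolved.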